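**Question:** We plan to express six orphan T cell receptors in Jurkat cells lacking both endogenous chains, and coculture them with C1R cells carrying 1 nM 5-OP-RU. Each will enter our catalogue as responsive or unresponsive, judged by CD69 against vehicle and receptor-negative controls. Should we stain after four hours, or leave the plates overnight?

**Best answer:** Mispairing with Jurkat's own chains is the usual concern, but your cells have none. More interesting is that you would observe a triggered response just once, possibly late. Waiting misleads when the answer lies in an early difference that time can erase. CD69 climbs towards a ceiling, so a weak receptor can draw level with a strong one overnight, which is why sensitivity rankings are read at about four hours.

Your catalogue, however, ranks nothing. A weak receptor that gets there eventually belongs in the responsive column, and the extra hours help you to see it. Leave the plates overnight, stain as usual, and call a receptor responsive when its CD69 clearly exceeds both controls.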